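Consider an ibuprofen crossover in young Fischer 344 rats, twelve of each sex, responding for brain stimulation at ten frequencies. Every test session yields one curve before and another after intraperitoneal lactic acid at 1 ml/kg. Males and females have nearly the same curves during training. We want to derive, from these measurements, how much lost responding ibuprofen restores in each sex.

The curves agree only without acid, which leaves sensitivity unknown. Let B be maximal rate before injection, and let f(c) be the fraction lost at concentration c. The measured loss is D = B × f(c). If the drug prevents a fraction p, then p = 1 − D(drug)/D(vehicle).

However, p depends on the challenge, since a drug can overcome mild acid and fail against strong acid. The function f also differs by sex: female f(c) roughly equals male f(3c) at working concentrations. Equal concentrations therefore set unequal tests.

It follows that we should match D(vehicle). Raise c gradually within each sex until losses are similar and partial, probably near 1.8% for females and 5.4% for males. Estimate p separately by sex, since concentration now differs too.

The crossover also assumes that B recovers. In females, 5.4% can nearly extinguish responding and keep B low for at least two weeks, which within-session subtraction hides. Avoid that exposure, and check B against its original value before each test.

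The factor of three and the slow recovery rest on narrow evidence, and laboratories differ, so measure f yourself.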